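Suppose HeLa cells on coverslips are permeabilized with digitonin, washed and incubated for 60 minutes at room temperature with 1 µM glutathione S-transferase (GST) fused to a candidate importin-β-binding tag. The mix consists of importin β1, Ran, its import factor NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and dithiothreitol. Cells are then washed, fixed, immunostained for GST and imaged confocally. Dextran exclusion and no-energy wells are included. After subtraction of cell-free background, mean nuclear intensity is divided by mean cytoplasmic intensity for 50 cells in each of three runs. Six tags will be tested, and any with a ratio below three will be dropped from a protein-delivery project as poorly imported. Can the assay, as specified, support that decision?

The decision requires a low ratio to mean poor import. The transport mix is reasonable for that purpose: tags that bind importin β directly need no importin α, and Ran, NTF2 and energy support repeated cycles. Dextran exclusion checks for broken nuclei, while dimeric GST should enter only slowly by diffusion, which the no-energy wells would reveal. Confocal sectioning can separate nucleoplasm from cargo docked at the rim. The numerator is therefore interpretable.

The denominator is more troublesome. In an intact cell, cytoplasmic intensity represents cargo that has not been imported. Here the plasma membrane is open, so that pool is the 1 µM bath, and it is washed away before fixation. What remains is cargo stuck to cytoskeleton and membranes, together with nonspecific staining and autofluorescence. Subtracting cell-free background removes none of these.

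That might be tolerable if the residue were the same for all six tags, but nothing ensures it. Importin-β-binding sequences are often basic and can differ considerably in how they adhere to RNA and other cellular material. For illustration, a tag giving 1,000 nuclear units and 500 cytoplasmic units would be dropped, while one giving 100 and 20 would pass with a tenth of the nuclear cargo. Where little sticks, the ratio also becomes very sensitive to background error. Three runs of 50 cells would reproduce the bias, and merely including no-energy wells does not correct a fixed cutoff. Stickiness may matter for delivery, but it is a separate property from the one on which tags would be rejected.

As specified, then, the assay cannot support dropping tags at a ratio below three. I recommend keeping the import reaction and ranking tags by nucleoplasmic intensity, excluding the rim, minus each tag's own no-energy value, with identical staining and imaging settings. Include untagged GST and GST carrying a known importin-β-binding domain in each run to anchor that scale, and drop only tags that consistently fall near the untagged control.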